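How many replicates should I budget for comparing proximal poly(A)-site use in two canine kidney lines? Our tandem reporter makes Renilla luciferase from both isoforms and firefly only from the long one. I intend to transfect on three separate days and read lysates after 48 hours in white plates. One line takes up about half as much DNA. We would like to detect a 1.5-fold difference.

Uneven uptake would trouble most people, but both enzymes come from one construct, so their ratio cancels simple differences in signal level. Before counting wells, consider that you are judging two kinds of cell by a template that hasn't entered their genomes.

Templates of that sort can make unlike cells appear alike, by a mechanism still unknown, and repetition cannot remove a bias. A true 1.5-fold difference might reach your luminometer as something much smaller, giving you a precise but misleading negative. The limited evidence comes from fluorescent reporters, so for your luciferases and lines this is a suspicion to check.

Spend the budget on independent integrations. Transient poly(A) reporters can hide differences between lines while passing site-strength and inhibitor tests, and piggyBac can reveal those differences. Start with three polyclonal pools per line, plus three carrying a control without the proximal site, which makes twelve. Allow about two weeks of selection, subtract each line's control log2 ratio, and use the variation among pools to decide whether you need more. Run a transient set and a multigene panel of endogenous isoforms alongside once. If masking applies, the pools should show a wider gap than the transient set, in the endogenous direction.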